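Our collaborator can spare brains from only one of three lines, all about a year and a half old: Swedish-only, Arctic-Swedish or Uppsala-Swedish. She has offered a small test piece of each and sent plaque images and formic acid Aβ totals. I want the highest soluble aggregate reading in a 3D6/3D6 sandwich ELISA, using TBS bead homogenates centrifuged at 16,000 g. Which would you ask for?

Most people would try Arctic-Swedish first, since it is known for protofibrils and carries plenty of Aβ. However, much of that Aβ sits in dense cores that your spin discards. Look at plaque compactness in her images. Uppsala-Swedish deposits are diffuse, and beads probably disperse them into fragments that remain suspended at 16,000 g. That line is my first choice, even with its lower total and fewer small oligomers.

This rests on little evidence, so use the test pieces. Homogenise each at 1:5 and spin for one hour at 16,000 g and 4 °C. Spin half of each supernatant again at 100,000 g, then assay both halves in dilution series. Rank the lines by supernatant volume per gram multiplied by the dilution factor that reaches your target reading.

The two concentrations also give the sedimentable share, 1 − C100/C16. If it is high, mix while pipetting and avoid extra clearing spins. If you later need aggregates that stay soluble at 100,000 g, favour either dense-plaque line, because the order can reverse.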